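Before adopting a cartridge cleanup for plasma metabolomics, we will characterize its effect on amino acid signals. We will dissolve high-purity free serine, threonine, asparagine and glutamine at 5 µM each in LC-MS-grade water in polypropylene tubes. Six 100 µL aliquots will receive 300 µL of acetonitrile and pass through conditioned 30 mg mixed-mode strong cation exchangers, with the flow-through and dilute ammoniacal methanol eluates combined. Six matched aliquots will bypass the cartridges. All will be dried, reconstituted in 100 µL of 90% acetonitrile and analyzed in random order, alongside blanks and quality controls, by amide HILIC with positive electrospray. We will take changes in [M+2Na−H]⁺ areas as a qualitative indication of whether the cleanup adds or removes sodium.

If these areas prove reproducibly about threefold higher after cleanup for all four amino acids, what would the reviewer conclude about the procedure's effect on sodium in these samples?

The [M+2Na−H]⁺ signal depends on how much amino acid reaches the source, how much sodium accompanies it and how efficiently the mixture ionizes. The question is whether anything other than added sodium could reasonably triple it in these samples.

Greater analyte recovery is an unlikely explanation. Both arms begin with the same amount and end in the same volume, and the cartridge has no plausible way to supply all four amino acids. Losses on the sorbent would lower the signal. Both arms also share the drying and reconstitution steps, while random injection order and quality controls make drift a poor explanation.

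In plasma, a rise could be quite misleading. Removing salts or phospholipids can relieve ion suppression, so an adduct area could grow even as the sodium content fell. That explanation needs a substantial matrix to remove, however, and these are pure free amino acids in LC-MS-grade water, handled in polypropylene. The bypass samples should contain only trace sodium and very little that suppresses ionization. Under those conditions, formation of an ion requiring two sodium atoms should be limited by sodium supply and should increase when more is available.

The eluent is another difference between the arms, but ammonia and methanol should largely disappear on drying, and residual ammonium would tend to compete with sodium adduction. A retention shift could move an individual amino acid into a sodium-rich region of the HILIC gradient, although a similar, reproducible rise for all four makes that less persuasive. By contrast, there is a straightforward route for contamination, since a cation exchanger can carry sodium from manufacture or pick it up from reagents and release some into the collected fractions.

I would conclude, with reasonable confidence, that the cleanup procedure adds sodium to these standards. The size of the signal change does not measure the size of the sodium increase, but the authors propose only a qualitative reading. For that purpose the design is sound, and they should proceed.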